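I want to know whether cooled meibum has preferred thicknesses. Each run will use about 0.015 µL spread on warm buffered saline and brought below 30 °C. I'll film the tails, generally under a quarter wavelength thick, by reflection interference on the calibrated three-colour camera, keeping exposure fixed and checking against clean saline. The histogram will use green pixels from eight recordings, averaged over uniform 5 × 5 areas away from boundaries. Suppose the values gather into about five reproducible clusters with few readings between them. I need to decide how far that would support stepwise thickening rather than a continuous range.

For a lipid film on saline, reflected intensity rises smoothly with thickness up to a quarter wavelength within the film, roughly 90 nm for green light. My tails generally lie in that range, so each green intensity corresponds to one thickness.

Could using only green create the clusters? That would require the green response to flatten and steepen repeatedly across the range. It flattens only near zero thickness and near the first maximum, so it might crowd readings at the two ends, but it cannot turn a continuous spread into five groups with gaps between them. Red or blue would shift and stretch the same pattern. The channel choice therefore does not change the interpretation.

Fixed exposure and the saline check put the eight recordings on a common scale. Averaging uniform areas reduces noise and excludes mixed pixels at edges. If plateaus could take any thickness, those areas would still fill in the histogram, and would not return to the same few values in separate recordings.

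About five reproducible clusters would thus be strong evidence that the cooled tails have preferred thicknesses and thicken in steps. I will convert the cluster centres to thickness before comparing their spacing, since equal thickness steps give unequal intensity steps. Values near whole multiples of one increment would further support stacked lamellae and give their repeat distance.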